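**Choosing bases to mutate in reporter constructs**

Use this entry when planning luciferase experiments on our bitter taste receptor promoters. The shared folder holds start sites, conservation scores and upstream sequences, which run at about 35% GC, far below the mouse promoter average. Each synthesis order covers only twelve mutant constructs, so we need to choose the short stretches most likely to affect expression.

The customary shortlist comes from one motif search against a local background. In DNA this AT-rich, that can overlook real AT-rich elements, which then never get mutated.

1. Drop recent duplicates, because shared ancestry mimics shared regulation.
2. Search the proximal 200 bases twice, changing only the background: first nearby DNA, then all mouse promoters. This is the essential step, because the second model can reveal sites that the first treats as ordinary.
3. Combine the outputs, because each model has blind spots.
4. Compare each motif's count with 10,000 dinucleotide-preserving shuffles, because some candidates merely reflect composition.
5. Test for more sites near the start than in an equal adjacent upstream window, and for higher conservation than other promoter bases. These give separate evidence of function. Correct all tests for motif number.
6. Spend constructs first on motifs passing all three tests, but inspect position plots for the rest, because window counts can miss sharp peaks.

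Support for this procedure comes from one gene family, so check that it finds any known sites before ordering.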